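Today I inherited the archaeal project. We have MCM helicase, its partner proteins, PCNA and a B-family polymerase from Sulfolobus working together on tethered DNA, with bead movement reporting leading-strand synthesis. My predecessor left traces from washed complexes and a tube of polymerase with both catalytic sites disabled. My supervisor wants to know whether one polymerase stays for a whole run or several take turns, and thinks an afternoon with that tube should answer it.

What would that afternoon tell me? I'd be counting on the disabled enzyme to end runs by taking over the primer. But it keeps its protein-binding surfaces, and if it props up the helicase, I could see longer runs, or no change because two effects cancel.

I therefore need three conditions after washing: nothing added, working polymerase and disabled polymerase, with the last two equally concentrated. If disabled gives shorter uninterrupted runs than working, I'll suspect exchange. If they lengthen runs alike, I'll suspect stabilization and see whether disabled enzyme extends unwinding by the helicase alone.

I also have to be clear about taking turns. A newcomer that arrives after the resident leaves cannot bring runs below my washed baseline, whereas one that pushes the resident out can. Restarts with only disabled enzyme in solution would indicate that the resident stayed.

I'll measure noise on idle tethers before believing a small gain. I don't know that this helicase binds spare polymerase, and one concentration won't exclude displacement, so I'll titrate upward too.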